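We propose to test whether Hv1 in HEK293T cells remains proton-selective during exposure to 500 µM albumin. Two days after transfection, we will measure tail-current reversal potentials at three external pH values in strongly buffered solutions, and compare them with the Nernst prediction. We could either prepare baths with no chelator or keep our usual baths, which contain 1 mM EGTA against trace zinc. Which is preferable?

An additive present throughout a protein experiment made me pause, since a background that mimics the treatment can swallow its effect. In these cells EGTA shifts Hv1 activation by about −40 mV and leaves albumin no further shift, probably because gating is saturated. That may well happen in your recordings.

To mislead you, however, it must move the quantity on which your conclusion rests. Gating determines how many channels open at a given voltage. Reversal potential depends on the ion gradients and on what the open channels let through, so easier opening does not change it.

Keep the usual EGTA baths, which prevent trace zinc from reducing the currents you need. Measure reversal at each pH and compare with the prediction as proposed.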